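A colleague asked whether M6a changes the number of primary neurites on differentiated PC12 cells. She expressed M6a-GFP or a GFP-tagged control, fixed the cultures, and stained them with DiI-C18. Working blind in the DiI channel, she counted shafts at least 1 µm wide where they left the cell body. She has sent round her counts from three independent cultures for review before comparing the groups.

Her approach is sound. DiI becomes a concern when the measurement includes induced membrane tubules around 100–200 nm wide, which it can fill poorly and which fixation may remove. That work calls for tracing the protein's tag against a tagged membrane control and comparing live with fixed cells. Here, every scored shaft is at least a micrometer wide and is counted at its base. DiI outlines such neurites well, and routine fixation preserves them. She should compare the groups as planned, treating the independent cultures as replicates.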